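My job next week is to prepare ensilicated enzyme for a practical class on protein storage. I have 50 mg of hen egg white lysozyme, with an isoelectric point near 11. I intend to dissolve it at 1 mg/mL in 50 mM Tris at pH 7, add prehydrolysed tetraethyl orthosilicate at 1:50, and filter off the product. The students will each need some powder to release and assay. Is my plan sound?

The outcome that would spoil the class is an empty filter. That can happen in Tris at pH 7 with an acidic protein, even one fused to a basic domain so that the whole is near neutral. For a protein like that, I would first compare Tris with 50 mM glycine at pH 7.4 and measure what stayed in the liquids.

Lysozyme, though, has an isoelectric point near 11. It is strongly basic, has no acidic partner attached, and is routinely ensilicated in Tris. I have no reason to screen buffers.

I'll let the reaction run for an hour, check that a little of the suspension is retained on a 0.7 µm filter, and collect the rest, assaying the filtrate as usual. Drying needs 24–48 hours.

Before the class, I'll release 1 mg for an hour in 0.5 mL of the Tris buffer plus 0.5 mL of 190 mM sodium fluoride at pH 2.9, exchange the buffer, and check recovery, integrity and activity. Acidified fluoride needs hydrofluoric acid precautions, so I'll handle that step for the students too. The recipe is sound, and I'll make the batch in Tris.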